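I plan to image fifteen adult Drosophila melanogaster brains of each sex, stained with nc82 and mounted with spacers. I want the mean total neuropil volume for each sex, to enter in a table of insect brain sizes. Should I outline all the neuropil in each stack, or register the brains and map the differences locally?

Best answer: Outline it. A single total does let unchanged tissue mask a strong local difference. The male-enlarged arch, ring and neighbouring regions are about 40% bigger, yet add only around 2% to the whole neuropil. Anyone trying to sex a brain should inspect them directly, since they are visible in raw stacks and are better cues than the glomeruli.

But that masking misleads only when you use the total to say something about the parts. Your table asks for the total itself, and those regions contribute to it exactly what they should. Apply one boundary rule to every stack, multiply the enclosed voxel count by voxel volume, and report each sex's mean and spread.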